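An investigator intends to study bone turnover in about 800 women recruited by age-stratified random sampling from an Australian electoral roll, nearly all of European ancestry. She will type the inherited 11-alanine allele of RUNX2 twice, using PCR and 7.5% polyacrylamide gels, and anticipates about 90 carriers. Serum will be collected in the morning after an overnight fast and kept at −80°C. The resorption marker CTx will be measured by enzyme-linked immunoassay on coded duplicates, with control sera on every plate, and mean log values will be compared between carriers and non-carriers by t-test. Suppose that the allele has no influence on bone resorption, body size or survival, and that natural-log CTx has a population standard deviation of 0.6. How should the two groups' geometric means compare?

I need to ask whether anything could link carrier status to CTx when the allele itself does nothing. Age, menopause and weight all affect turnover, so an unadjusted comparison gives me brief pause. But genotype is fixed at conception, recruitment takes no account of it, and the allele affects neither size nor survival. Carriers therefore have no reason to be systematically older or heavier. Their mean age might differ by roughly two years by chance, but variation from age is already part of the population standard deviation of 0.6, and the t-test allows for it. Adjustment could improve precision without being necessary for validity.

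Ancestry could create a real association if subgroups differed in both allele frequency and CTx. In a nearly all-European sample, though, both differences would have to be implausibly large to move the result by more than a small fraction. The measurement offers no obvious link either, since morning fasting collection limits the main daily swings in CTx and coded samples are treated alike.

That leaves sampling error. With 90 carriers and 710 non-carriers, the standard error of the difference in mean log CTx is 0.6 times the square root of (1/90 + 1/710), or about 0.067. Around 95% of such studies would give a difference within 0.13 log units of zero, which I can exponentiate to get the ratio of geometric means.

I expect the geometric means to be about equal, with a carrier to non-carrier ratio centred on 1.00. The observed ratio should fall within about 7% of that two times in three, and between roughly 0.88 and 1.14 in 95% of studies. A gap of a few percent would be unremarkable, and the t-test should be non-significant apart from the usual 5% chance of a false positive.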